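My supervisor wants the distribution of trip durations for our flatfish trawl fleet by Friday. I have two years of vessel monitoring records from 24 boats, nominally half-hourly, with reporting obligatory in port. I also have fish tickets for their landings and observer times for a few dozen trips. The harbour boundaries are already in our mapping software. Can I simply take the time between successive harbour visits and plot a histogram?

A quick histogram could show a tail of long voyages that are really two trips joined together. Obligatory reporting can still leave about one trip in eight without a harbour record at its start or finish, and labelling those as suspect will not supply their durations.

Filter out speeds above 14 knots and map the gaps. Unless those near harbours are negligible, draw a zone for each port, 10 nautical miles in radius but smaller where boats fish or pass.

Then recover the missing visits. From each gap, subtract the steaming time from the last position to port and back out to the next position. Split if enough time remains for a stop and the boat went quiet inbound and resumed outbound. Adjust thresholds port by port using known trips, and corroborate with fish tickets.

Extend both ends to the dock, using distance over speed in small zones and average gap-free transits, by port and direction, in large ones. Remove fragments of about four records or fewer. Before plotting, inspect the longest trips and check against observer times, allowing about an hour.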